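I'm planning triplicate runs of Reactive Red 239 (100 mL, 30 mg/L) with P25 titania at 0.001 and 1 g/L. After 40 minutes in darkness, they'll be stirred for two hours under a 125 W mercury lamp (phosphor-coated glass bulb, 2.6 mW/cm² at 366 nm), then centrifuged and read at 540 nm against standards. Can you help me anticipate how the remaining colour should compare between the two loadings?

If my standards and replicates looked fine but the comparison was wrong, what would I have missed? I would first suspect the lamp bleaching the dye directly. But the glass envelope blocks short-wave ultraviolet, and reactive azo dyes are fairly stable to near-ultraviolet and visible light. Photolysis would have to remove most of the colour in two hours to hide the loading effect, whereas I would expect a few percent. A catalyst-free run would measure it, which matters mainly for interpreting a small loss at the low loading.

Next I would consider the separation. Centrifugation removes adsorbed dye, making it look degraded, while any fine titania left behind scatters light and looks like remaining colour. Both matter mostly at 1 g/L. A sample after the dark period will show the adsorption, and a reading near 750 nm will reveal haze. With a starting absorbance of very roughly 0.6, a properly cleared supernatant should not scatter enough to disguise the difference.

Is there enough light? Assuming about 30 cm² of exposed liquid, 2.6 mW/cm² supplies roughly 2 mmol of photons in two hours, against about 3 µmol of dye. At 1 g/L, the titania captures much of that ultraviolet, so an efficiency of only a few tenths of a percent would remove most of the colour. At 0.001 g/L, there is just 0.1 mg of catalyst in the vessel, with a thousandth of the surface area, absorbing perhaps a percent or so of the light. The rates will differ greatly, though by less than a thousandfold because the dense suspension shades itself.

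I would therefore expect much less colour at 1 g/L, probably nearly colourless with roughly 0–20% remaining. The 0.001 g/L solution should stay clearly red, with roughly 85–100% remaining. I would run it as planned and report the result as decolourisation, since losing absorbance at 540 nm does not establish mineralisation.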